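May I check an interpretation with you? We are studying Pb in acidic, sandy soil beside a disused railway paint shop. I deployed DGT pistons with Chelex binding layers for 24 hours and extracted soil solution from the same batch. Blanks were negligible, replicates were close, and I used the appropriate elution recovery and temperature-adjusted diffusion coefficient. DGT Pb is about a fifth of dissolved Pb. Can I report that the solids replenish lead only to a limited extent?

Yes, that reading is sound. The ratio becomes misleading when a sampler releases Pb from the soil it is measuring. That is a concern with TK100 binding layers, which give off protons and can read roughly three to ten times higher than Chelex, especially in weakly buffered soil. Your pistons contained Chelex, which is the appropriate resin for native Pb resupply, so the sandy texture and low pH give you no reason to suspect that effect.

Go ahead with the ordinary calculation. For each piston, use cDGT = MΔg/(DAt), with the accumulated mass, diffusion layer thickness, diffusion coefficient, window area and exposure time, in that order. Divide by dissolved Pb to get R, and report the mean and spread.

An R near 0.2 means that Pb became depleted next to the window because release from the solids did not keep pace with uptake. Describe this as limited resupply over 24 hours, and state the resin, soil moisture, temperature and layer thickness so that others can compare. You need no correction or additional deployment.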